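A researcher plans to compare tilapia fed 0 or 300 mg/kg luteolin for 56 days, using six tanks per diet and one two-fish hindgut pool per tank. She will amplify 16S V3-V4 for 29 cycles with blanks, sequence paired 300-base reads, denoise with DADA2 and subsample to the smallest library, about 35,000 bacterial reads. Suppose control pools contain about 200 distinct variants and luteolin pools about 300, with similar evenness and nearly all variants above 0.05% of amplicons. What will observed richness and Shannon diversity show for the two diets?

Observed richness counts the variants detected in a sample, while Shannon diversity reflects both their number and how evenly reads are distributed among them.

The first question is whether 35,000 reads are enough, since shallow sequencing could miss rare variants and shrink the difference between diets. A variant making up 0.05% of amplicons would receive about 17 or 18 reads on average. Its chance of receiving none is far below one in a million, and that count is ordinarily enough for DADA2 to retain it. Nearly all the variants here are more abundant than this, so the rarefaction curves should flatten well before the chosen depth. Subsampling also gives both diets the same sequencing effort. Read depth will therefore have little effect on the comparison.

Shannon diversity equals Pielou's evenness multiplied by the natural logarithm of richness. The maximum values are about 5.3 for 200 variants and 5.7 for 300. With an illustrative evenness of 0.9 in both groups, the indices would be roughly 4.8 and 5.1. The proportional increase is smaller than for richness because the scale is logarithmic. Statistical significance will depend on variation among the six tanks per diet, which are the independent replicates.

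Both measures will be higher with luteolin. Observed richness will be close to 300 variants against 200 in controls, an increase of about 50%, and Shannon diversity will be higher by roughly 0.3 to 0.4 in natural-log units.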